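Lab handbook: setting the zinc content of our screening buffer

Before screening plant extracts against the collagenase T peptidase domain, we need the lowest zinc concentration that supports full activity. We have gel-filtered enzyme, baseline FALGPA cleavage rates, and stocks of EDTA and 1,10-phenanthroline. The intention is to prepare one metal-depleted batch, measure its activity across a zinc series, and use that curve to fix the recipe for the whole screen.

1. Deplete with 10 mM EDTA overnight at 4 °C, beside a mock. This choice matters most. Overnight phenanthroline permanently costs this domain about half its activity, whether you return zinc, calcium or both. The resulting flat curve would wrongly suggest that the buffer needs no zinc.
2. Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2, so that EDTA cannot capture added metal.
3. Give both preparations nothing, 10 µM ZnCl₂, 10 mM CaCl₂, or both, for 30 minutes at 4 °C. Assay in matching buffers. Results are mixed between labs, so confirm recovery now. Expect roughly fourfold rescue with both metals and little with either alone.
4. Run the zinc series with 10 mM calcium throughout, because recovery requires the pair.
5. Leave the curve's baseline free when fitting, since substantial activity survives overnight chelation.
6. Choose the lowest zinc concentration on the plateau, judging recovery against mock given both metals. Unsupplemented stock may be only half active.
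7. Retitrate if the screen uses another buffer, because Tricine binds zinc.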